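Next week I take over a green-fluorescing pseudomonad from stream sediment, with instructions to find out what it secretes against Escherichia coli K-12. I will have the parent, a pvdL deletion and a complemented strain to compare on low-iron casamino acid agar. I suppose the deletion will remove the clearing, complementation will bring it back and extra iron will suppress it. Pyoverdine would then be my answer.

I should make purified pyoverdine reproduce the clearing before I give that answer. Complementation confirms that the gene is needed without identifying the inhibitory molecule, and iron merely represses the same pathway. These tests can mislead in P. putida W15Oct28, likely because another antimicrobial relies on that pathway, so my isolate deserves a check.

I will bind filtered, iron-poor culture supernatant to C18 conditioned with methanol and then water, wash with water and elute with 70% acetonitrile. Once the solvent is gone and HPLC confirms purity, I will spot it alone and beside the deletion strain on the same K-12 plates, with solvent and iron-loaded controls.

Matching the parent's level matters most, since an excessive dose might inhibit regardless. Equivalent clearing from pyoverdine alone, abolished by iron loading, would let me credit sequestration. Failing that, I will fractionate parent and mutant cultures together and assay everything, including the most hydrophobic fractions.

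Assuming the strains behave as expected, my interim report will say that inhibition requires pvdL and low iron, and will name no compound.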